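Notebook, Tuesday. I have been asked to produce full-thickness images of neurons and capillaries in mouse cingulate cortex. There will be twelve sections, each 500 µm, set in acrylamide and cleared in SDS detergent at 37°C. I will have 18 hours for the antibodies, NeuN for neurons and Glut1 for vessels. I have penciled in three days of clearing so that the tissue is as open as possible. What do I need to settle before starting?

In mouse cortex of this thickness and preparation, overnight NeuN and Glut1 labeling extends less far inward after three days in SDS than after two. My extra day could therefore cost me the very depth I wanted. I'll pencil in two instead. I won't assume that shorter is always better, since NeuN gains from the second day.

Other labs' findings are mixed, so I need to see this with our own reagents. Three neighboring sections will get one, two and three days, followed by equal washes and the same 18-hour stain. I'll take complete stacks without touching the laser or gain.

For each antibody, I'll subtract background and record both the brightness and the depth at which it drops to half its peak. A faint, flat profile could otherwise pass for excellent penetration. A nice nuclear counterstain won't reassure me either, because DAPI looks unchanged even when the antibodies suffer.

If three days loses nothing, I'll keep it. Otherwise, the remaining nine sections get the best shorter time that leaves their centers imageable.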